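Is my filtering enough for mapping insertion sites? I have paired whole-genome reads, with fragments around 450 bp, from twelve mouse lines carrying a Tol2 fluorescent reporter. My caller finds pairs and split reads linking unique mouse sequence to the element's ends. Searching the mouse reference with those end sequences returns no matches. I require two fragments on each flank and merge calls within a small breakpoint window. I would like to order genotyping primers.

Your query sequences match nothing in the reference, and that settles it. Your filtering is reasonable as it stands.

Extra masks matter when the host already contains sequence resembling the element. In an Alu search, reads from the ancestral 7SL RNA genes and their pseudogenes match the consensus, so candidates within 200 bp of 7SL annotations are excluded. Normal pairs also reach into resident Alus, which is why pair-only calls there need a pad of about one fragment length, although long, uniquely anchored split reads can go without it.

Tol2 is a fish DNA transposon with no 7SL ancestry, and your search shows there are no resident copies of its ends for an ordinary mouse fragment to reach. Neither source of false calls is present. Masking around 7SL loci or mouse SINEs would only risk discarding real integrations.

Keep your support threshold and small merging window. Look over the alignments at each site, design one primer in the flank and one in the element, and confirm the junction by PCR with a non-transgenic mouse as the negative control.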